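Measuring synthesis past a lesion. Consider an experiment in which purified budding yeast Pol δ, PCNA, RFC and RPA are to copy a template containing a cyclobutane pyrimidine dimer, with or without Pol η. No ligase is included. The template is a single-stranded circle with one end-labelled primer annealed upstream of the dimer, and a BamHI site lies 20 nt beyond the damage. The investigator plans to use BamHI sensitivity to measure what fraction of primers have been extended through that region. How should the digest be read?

Use a single BamHI digest and read it in the ordinary way. A cut product has been copied through the site, and a resistant one has not been copied far enough to make the site cleavable.

Resistance needs more scrutiny when a complete yeast replisome copies duplex DNA without ligase. That reaction makes two daughters, and some lagging-strand daughters survive cutting just past a leading-strand lesion. They can then be mistaken for gapped, re-primed molecules, so the survivors must be identified by their nascent strands.

The present template is a single strand with a single primer. There is no fork or primase, and no lagging-strand daughter can form. Whatever protects such daughters in the full system, they cannot contribute to this measurement.

The procedure is as follows.

1. Run reactions with and without Pol η, and take samples at the chosen times. Include an undamaged circle as a fully copied control and a reaction without polymerase as an uncopied control.

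2. Stop the reactions, remove the proteins and transfer the DNA into restriction buffer.

3. Digest part of each sample with BamHI under the supplier's conditions, and keep the rest undigested.

4. Separate the products on a denaturing gel. Strands extended well past the site are trimmed to one labelled fragment, running from the 5′ end of the primer to the cut. Strands stalled at the dimer are shorter and are unchanged by digestion.

5. Confirm that long products from the undamaged circle are cut to completion, and that the uncopied control gives no such fragment.

6. Divide the signal in the BamHI fragment by the total signal in the lane. Each strand carries one label, so no length correction is needed.

Report this ratio as the fraction of primers extended through the site, and compare it between the reactions with and without Pol η.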